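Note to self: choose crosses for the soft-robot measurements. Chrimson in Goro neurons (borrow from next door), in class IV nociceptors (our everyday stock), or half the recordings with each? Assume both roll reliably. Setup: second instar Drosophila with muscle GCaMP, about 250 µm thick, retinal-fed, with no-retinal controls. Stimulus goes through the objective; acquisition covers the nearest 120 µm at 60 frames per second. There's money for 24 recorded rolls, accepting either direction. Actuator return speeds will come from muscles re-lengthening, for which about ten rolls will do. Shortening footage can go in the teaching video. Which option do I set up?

Imaging 120 µm into a 250 µm larva captures roughly the near half of the body wall. A rolling larva holds a C-shaped bend roughly parallel to the substrate while its body rotates through it, so muscles shorten as they travel toward the inside of the curve and re-lengthen as they travel toward the outside. Those two journeys occur on opposite faces of the animal. A recording will therefore show mainly one phase, depending on the direction of rotation relative to the bend, and 24 rolls yield ten useful ones only if enough go the right way.

That makes equal rolling reliability insufficient for choosing a driver. Class IV neurons tile the body wall and carry information about where a threat lies, which can steer escape. Light through the objective always arrives on the side being imaged, so uneven activation could tie roll direction to the viewing geometry and deliver the same phase repeatedly. Red light penetrates such a small larva well, which may weaken the bias, but does not guarantee even stimulation. Goro neurons sit in the nerve cord, downstream of that sensory map, so activating them should convey much less about where the light came from.

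Other differences matter less. Blue imaging light can excite Chrimson and the nociceptors themselves, but that applies to both crosses. No-retinal controls test whether rolling depends on Chrimson, without saying which phase will face the objective. If Goro rolls divide evenly, 24 would give about twelve showing re-lengthening, with roughly an 85% chance of at least ten. Class IV could give many more or almost none, and splitting the recordings would leave only about six if its bias ran strongly the wrong way. Extra useful rolls are worth little, whereas a shortfall compromises the actuator speeds.

Borrow the Goro line and use it for all 24. Since an even split is an expectation, score the phase in the first eight recordings. If only one or two show re-lengthening, or none does, remount to view the opposite face relative to the substrate; otherwise, carry on.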